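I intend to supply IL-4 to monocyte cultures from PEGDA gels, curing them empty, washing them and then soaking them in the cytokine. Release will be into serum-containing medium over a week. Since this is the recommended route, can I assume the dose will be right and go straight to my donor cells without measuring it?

I still need a pilot. The complete soaking procedure returns roughly two-thirds of estimated uptake in a week, whereas dilute IL-4 cured in gives under 2% detectable release into PBS. But uptake isn't everything I put in the bath, and loading order is only the likely explanation, since washing, medium, dose and load estimation differ too. I'll run soaked and cured-in gels together in my medium at working concentration, with a dilute spike to track handling losses. I'll commit donor cells once ELISA and an activity assay show enough IL-4.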